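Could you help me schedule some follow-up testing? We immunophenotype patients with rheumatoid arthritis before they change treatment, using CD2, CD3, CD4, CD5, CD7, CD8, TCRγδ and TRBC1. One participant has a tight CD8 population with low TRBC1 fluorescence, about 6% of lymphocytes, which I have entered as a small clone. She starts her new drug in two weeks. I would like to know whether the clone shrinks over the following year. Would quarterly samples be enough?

Quarterly sampling is reasonable, but first establish that there is a clone to follow. Low-intensity subsets are a frequent artefact when TRBC1 is the only isoform stained. If yours vanished, you could credit the drug for a change in staining.

1. Amend the entry to "TRBC1-dim subset, clonality indeterminate."
2. Draw blood before treatment and add TRBC2 to the same tube.
3. Leave out γδ cells and define the population by other features, such as reduced CD5 or CD7. Its TRBC1 level cannot serve as both gate and evidence.
4. Record 200 or more gated events, checking that her remaining T-cells form two distinct isoform groups. Use cytoplasmic staining if surface CD3 or TRBC is faint.
5. Divide the TRBC2 count by the TRBC1 count. Subject to local verification, values outside 0.18 to 5.7 show restriction.

If you cannot obtain TRBC2 in time, consider Vβ analysis or TCR rearrangement testing.

If restriction is confirmed, track that independently defined population with the same dual panel. If it is polytypic, you have no demonstrated clone whose shrinkage could be measured.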